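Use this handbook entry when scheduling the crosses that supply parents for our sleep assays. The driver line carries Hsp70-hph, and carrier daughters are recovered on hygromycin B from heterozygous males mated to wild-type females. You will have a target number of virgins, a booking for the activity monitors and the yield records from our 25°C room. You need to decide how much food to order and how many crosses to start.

1. Include heat shocks in the schedule. Uninduced hph carriers can die at doses that remove non-carriers, so ordinary yield records may badly overstate your harvest. Weakening the drug invites escapers.
2. Start three pairs per vial on day 0. On days 1, 3, 5 and 7, immerse vials three-quarters in 37°C water for 30 minutes, then return them to 25°C. Partial immersion heats the brood while helping parents survive. Remove the parents afterwards and count offspring through day 21.
3. Pilot the cross and non-carriers across doses, including vehicle, with and without heat, using four vials each. This is necessary because insertion site affects protection, and the hygromycin evidence rests on one site.
4. Choose the lowest dose that kills all non-carriers and leaves about half the matching vehicle yield, since half the offspring inherit resistance. Check survivors by PCR.
5. Multiply heat-shocked vehicle yield by one quarter and by the fraction of carriers surviving. Divide your target by this figure, adding spares for missed virgins and infertile crosses.
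6. Rear the assay generation without drug or heat, because their behavioural effects are not established.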